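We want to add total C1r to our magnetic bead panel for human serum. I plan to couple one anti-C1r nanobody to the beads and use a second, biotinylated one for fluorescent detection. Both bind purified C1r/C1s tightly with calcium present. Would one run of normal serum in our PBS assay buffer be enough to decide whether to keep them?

That run alone could make you reject useful reagents. In ELISA, one nanobody pair with those binding properties detects serum C1r only with EDTA, and the requirement could extend to your beads.

In a single run, test duplicates of 1:100 serum, equally diluted C1r-depleted serum and non-saturating purified C1r, each with and without 5 mM EDTA. If EDTA boosts serum fluorescence while the depleted control stays near background and purified C1r still registers, take the pair into quantitative validation with EDTA. Otherwise, keep your buffer and investigate any weak signal separately.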